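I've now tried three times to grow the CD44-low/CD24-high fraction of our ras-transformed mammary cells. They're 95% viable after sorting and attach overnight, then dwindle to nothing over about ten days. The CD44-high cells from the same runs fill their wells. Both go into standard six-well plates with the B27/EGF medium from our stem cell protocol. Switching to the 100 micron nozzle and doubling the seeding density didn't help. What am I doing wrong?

The medium is the likeliest problem. B27/EGF stem cell medium favours CD44-high cells and often won't sustain the epithelial fraction. Good viability and attachment argue against sort damage.

1. Sort into DMEM:F12 (1:1) with 10% serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. The best medium varies between labs, so also try your parental line's medium if different, such as complete MEGM with pituitary extract. Feed every two to three days.
2. If they still fade, they may need signals from their neighbours, so add 50% filtered conditioned medium from parental cultures.
3. If they spread poorly or lift, coat with collagen I.

Split your next sort across these conditions at about 20,000 cells/cm², keeping a B27 control. You should know within two weeks. Check CD44/CD24 on whatever grows, since a few CD44-high contaminants can take over and look like a rescue. Switch and check your CD44-high cells too, as they can produce epithelial cells when attached in B27 medium.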